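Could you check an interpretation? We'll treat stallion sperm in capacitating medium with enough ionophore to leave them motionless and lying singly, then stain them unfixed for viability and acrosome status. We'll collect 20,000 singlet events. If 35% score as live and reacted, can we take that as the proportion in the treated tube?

You're letting gated cells speak for a whole suspension, which goes wrong when one sort of cell is preferentially shut out. Capacitating medium often brings that about: swimming sperm bind into clumps and miss the gate, so the dead are overcounted, viability reads low and total acrosome reaction reads high.

That requires live cells to be tied up in clumps during acquisition. Yours will be immobilized and already separate, giving living and dead sperm the same chance of being counted. Your claim also concerns that tube alone.

So yes, you could conclude that about 35% of its sperm are membrane-intact and reacted. Go ahead with live staining and your usual gate.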